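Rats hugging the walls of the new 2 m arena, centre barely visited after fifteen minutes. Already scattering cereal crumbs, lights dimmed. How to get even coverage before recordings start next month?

The likeliest cause is anxiety in a big, unfamiliar space, and a month is usually enough to fix that. Offer a treat at the wall and another in the centre. Refusing both suggests fear or low appetite, while eating only at the wall points to fear of open space.

1. Habituate daily. Handle each rat for five to ten minutes and give one or two 15 to 20 minute arena sessions, starting with cagemates together if they aren't implanted.
2. Check motivation. Train before feeding and, if the protocol allows, restrict food to hold about 90% of free-feeding weight. Introduce chocolate cereal in the home cage first.
3. Change the scattering. Throw one tiny crumb every 20 to 30 seconds, increasingly towards unvisited areas, since food spread in advance lets rats fill up along the walls.
4. Remove anything aversive, such as a slippery floor, glare, draughts or sudden noise. Train in the dark phase.

Track occupancy in 5 cm bins, aiming for about 90% coverage on three consecutive days. Allow 30 to 40 minutes, because fifteen is short for four square metres even in a trained rat.

If there's little progress after ten days, partition the arena down to 1 m and expand it gradually, removing the partitions well before recording, since they can affect spatial maps. Leave a few days for tether habituation too.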